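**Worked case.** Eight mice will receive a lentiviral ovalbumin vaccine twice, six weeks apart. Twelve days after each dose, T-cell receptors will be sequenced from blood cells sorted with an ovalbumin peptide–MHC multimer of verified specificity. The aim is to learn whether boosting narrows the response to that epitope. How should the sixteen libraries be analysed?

The antigen arrives inside a vehicle, and each animal is its own reference. Such designs can mistake a vehicle's effects for those of its contents, provided that the measurement registers both. Bulk blood sequencing does: empty vector can diminish its diversity roughly tenfold, probably by expanding clones against the preparation.

These libraries, however, come only from cells that recognise the chosen epitope. Clones directed at particles or producer-cell residues are largely left behind at the sorter, and should contribute little to the frequencies.

The ordinary paired analysis is therefore appropriate. Equalise cell input and read depth, calculate D = exp(−Σ p ln p) from the clonotype frequencies p, and obtain log10(D_boost/D_prime) for each mouse. Report the mean of the eight values with its confidence interval. An interval wholly below zero supports narrowing after the boost.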